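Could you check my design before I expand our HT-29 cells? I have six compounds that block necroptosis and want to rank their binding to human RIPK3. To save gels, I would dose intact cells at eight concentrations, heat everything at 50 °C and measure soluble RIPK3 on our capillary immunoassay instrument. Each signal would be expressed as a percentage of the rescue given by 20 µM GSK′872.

A single-temperature dose response arises when a ligand moves the melting curve, leaving more protein soluble at that temperature. GSK′872 does not detectably move the curve of endogenous RIPK3, despite binding the isolated kinase domain. Expect your 100% reference to sit at vehicle level, so that you would be dividing by noise. Build the ranking on recombinant human RIPK3.

1. Titrate each compound in an ADP-detection assay with 10 nM enzyme and 10 µM ATP for four hours. Set complete inhibition with 1 µM GSK′872 and rank by IC50.
2. Check binding by melting the kinase domain with SYPRO Orange, diluting compounds threefold from 30 µM. Include vehicle and 30 µM GSK′872.
3. Call a compound a probable nonbinder only if it fails both tests while GSK′872 passes both.

The missing cellular shift is known from western blots of few cell types, which could miss small effects. You can check vehicle against GSK′872 on your instrument, but order the protein now, and do not reject compounds for flat cellular responses.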